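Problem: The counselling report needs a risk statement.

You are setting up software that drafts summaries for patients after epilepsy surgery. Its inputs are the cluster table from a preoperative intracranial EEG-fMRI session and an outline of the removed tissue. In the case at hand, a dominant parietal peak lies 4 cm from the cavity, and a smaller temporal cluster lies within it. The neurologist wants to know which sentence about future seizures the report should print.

These maps come from BOLD signal recorded around metal contacts, which attenuate it, so the true focus may appear as a lesser cluster. Print "indeterminate" here, because seizures often improve when such a cluster is removed, however distant the maximum. Do likewise when only the fringe of the main cluster was taken. Print "suggests poor outcome" only if all significant clusters remain untouched. A peak-only rule would alarm many patients needlessly. Support is slim and laboratories disagree, so test both rules against your own follow-up records before release.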